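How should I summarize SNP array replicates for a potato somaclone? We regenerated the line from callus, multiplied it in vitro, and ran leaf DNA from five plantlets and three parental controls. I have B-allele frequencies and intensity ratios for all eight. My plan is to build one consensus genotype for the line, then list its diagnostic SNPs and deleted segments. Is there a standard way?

Use the consensus only for diagnostic SNPs. Plantlets from culture can be mosaics or carry different deletions, so a consensus can drop even the most widespread one.

Compare each array individually with the parent. Look for consecutive parentally heterozygous probes whose allele frequencies shift while intensity falls, accepting partial shifts and segments seen only once. Use differences among parental arrays to gauge noise. Five leaves cannot tell you how common a segment's loss is, so assay each candidate in dozens of plants, sampling roots, tubers and leaves alongside parental controls.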